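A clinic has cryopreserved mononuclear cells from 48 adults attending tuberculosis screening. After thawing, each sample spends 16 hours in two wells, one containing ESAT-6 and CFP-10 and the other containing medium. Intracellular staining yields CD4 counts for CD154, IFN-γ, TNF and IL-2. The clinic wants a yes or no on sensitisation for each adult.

Stimulated frequency comprises background, specific response and non-specific activation induced by stimulation. Therefore:

stimulated − unstimulated = specific response + induced non-specific activation ± noise.

Noise grows with background. CD154's background can be high, so many unsensitised adults may show positive differences.

Hence, count the quieter population expressing IFN-γ, TNF or IL-2. To guard against noise, require a false discovery rate ≤ 0.01 from the count-based model MIMOSA. To reject small proportional rises, also require stimulated ≥ 3 × unstimulated.

CD154 findings differ among laboratories, so verify both readouts against local interferon-gamma release assay results.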